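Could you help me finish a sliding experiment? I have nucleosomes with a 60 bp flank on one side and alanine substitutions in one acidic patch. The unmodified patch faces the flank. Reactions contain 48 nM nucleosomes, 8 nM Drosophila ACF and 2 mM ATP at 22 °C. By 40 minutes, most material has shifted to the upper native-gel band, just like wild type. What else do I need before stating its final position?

Most people would add a two-hour lane, see no change and conclude that centering is normal. However, at most one in twelve of your nucleosomes can carry an ACF dimer at once. Their expected journey past the center toward the far end may take overnight to days, so an early plateau settles nothing.

Above all, collect a long series: 0, 1, 4, 16 and 60 minutes, followed by 4, 17, 48 and 90 hours. Start a second with 120 nM ACF, including 15- and 30-second points. Its band should rise and fall much sooner.

Carry symmetric wild-type and no-ATP controls throughout. Express centered, end-positioned and free DNA as lane fractions. Should movement stop, test separate aliquots with fresh ATP or ACF.

Claim an endpoint only when, for example, the 17- and 90-hour lanes match each other and the high-enzyme product. The timing is only qualitatively known, so if your bands are still shifting, state just the direction. Finally, use histone-DNA cross-linking to identify which end the octamer occupies.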